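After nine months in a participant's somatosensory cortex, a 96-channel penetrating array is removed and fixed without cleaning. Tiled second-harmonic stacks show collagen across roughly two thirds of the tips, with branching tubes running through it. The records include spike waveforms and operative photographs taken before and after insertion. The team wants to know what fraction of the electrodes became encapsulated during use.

First test whether those tubes match vessels photographed before insertion. The reason follows from how the specimen forms.

Collagen on an explant is new growth plus native pia carried out with it. Both produce second-harmonic signal, so coverage alone cannot measure scar. Removing vessels from the image still leaves their collagenous membrane. Original pia, however, carries a vessel pattern that predates implantation.

The surgeon looks down on the cortex, whereas the microscope faces the tips. A traced point q therefore maps to the photograph at p = sRMq + t. Here M mirrors one axis, while scale s, rotation R, and translation t come from the array's photographed placement. Coinciding paths indicate pia. Because this test is little validated, confirm that altering R or t worsens the fit.

Pia covering a tip was either never pierced or arrived later. Large spikes require nearby neurons, so their presence through late sessions supports displacement at removal. Poor recordings decide nothing.

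Consequently, exclude pial tissue from the fibrotic fraction, assess coexisting scar separately, and report the fraction with and without unresolved electrodes.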